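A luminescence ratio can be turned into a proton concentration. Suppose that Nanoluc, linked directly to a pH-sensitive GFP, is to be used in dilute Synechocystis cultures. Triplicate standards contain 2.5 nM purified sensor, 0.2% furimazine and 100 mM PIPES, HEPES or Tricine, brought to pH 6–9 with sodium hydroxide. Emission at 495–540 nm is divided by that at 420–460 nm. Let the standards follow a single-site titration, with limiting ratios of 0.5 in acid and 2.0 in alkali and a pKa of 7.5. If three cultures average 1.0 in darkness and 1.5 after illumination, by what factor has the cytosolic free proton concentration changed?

I start with what the ratio responds to, which is the protonation of the GFP chromophore receiving energy from Nanoluc. On the stated curve, proton concentration is proportional to (2.0 − R)/(R − 0.5). That gives 2 in darkness and 0.5 after illumination, corresponding to pH 7.2 and 7.8.

Can I carry a buffer calibration into cells? Cytosolic salts and crowding could shift the pKa, but a constant shift moves both pH values equally and cancels from the fold change. The limiting ratios matter more. Chlorophyll and carotenoids absorb blue more than green, and dilution does not remove absorption within the emitting cell. Across a micrometre or so, I would roughly estimate a 10–20% inflation of the ratio. Correcting for 10% gives ratios of 0.91 and 1.36 and a factor of about 3.6, while correcting for 20% gives about 3.5. That affects the absolute pH somewhat but barely changes the conclusion.

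I also ask whether I could see this rise with no pH change at all. Pigment screening would have to increase the ratio by half between readings, which is implausible over a short illumination. Delayed chlorophyll emission is red and falls outside both windows. Changes in oxygen, furimazine or sensor abundance scale both channels together, and furimazine's own glow should be tiny beside nanomolar Nanoluc. Without a pH change, I would expect the ratio to stay near 1.0.

I conclude that the cytosolic free proton concentration has fallen about fourfold, an alkalinisation of about 0.6 pH units. On the buffer calibration, that is a fall from roughly 63 nM to 16 nM, with the fold change more secure than either absolute concentration.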